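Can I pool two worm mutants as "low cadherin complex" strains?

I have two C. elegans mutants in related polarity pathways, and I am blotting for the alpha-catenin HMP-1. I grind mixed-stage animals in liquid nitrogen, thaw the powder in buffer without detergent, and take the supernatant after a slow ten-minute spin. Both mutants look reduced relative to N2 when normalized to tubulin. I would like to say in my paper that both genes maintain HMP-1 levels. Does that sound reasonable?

Not yet, because you have measured only the HMP-1 that stayed in suspension. That slow spin can bring down plasma membrane with its bound proteins, and a mutation can change the amount enough to halve your band. Tubulin will not compensate.

For each strain, boil stage-matched whole worms in SDS sample buffer and blot them uncleared. That comparison answers your question about levels.

Next, grind matched animals, reserve some input, and spin as before. Make each pellet up to the volume of its supernatant, boil both in sample buffer, and run equal volumes. Their signals should add up to about the equivalent input. The fraction sedimented is p = pellet/(pellet + supernatant). If tubulin partitions consistently, expect:

supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_N2).

Keep the mutants separate, since one could have less HMP-1 while the other merely pellets more. No well-established correction factor exists, so use independent preparations of each. If p rises, verify equally thorough grinding and image against a membrane marker, because aggregates and unbroken tissue sediment too.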